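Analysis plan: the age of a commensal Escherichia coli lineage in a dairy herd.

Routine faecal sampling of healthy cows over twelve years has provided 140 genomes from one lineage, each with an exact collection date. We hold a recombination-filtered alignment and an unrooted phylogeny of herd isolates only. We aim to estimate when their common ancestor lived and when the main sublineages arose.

The key decision is to estimate the root within the dating fit. Rooting by root-to-tip regression, as TreeTime and rtt do, neglects shared ancestry, and a wrong root sets branch durations at odds with substitution counts. Roughly a fifth to two fifths of such fits can fail diagnostics under a correct clock, compared with a few percent under joint estimation. These expectations rest on a narrow range of simulations and say nothing about the size or direction of date errors.

1. We will plot root-to-tip distance against date solely to explore temporal signal. A high R² will validate neither root nor clock.

2. We will scale branches to substitutions and run BactDating with root search enabled: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

3. Using DiagnoDating, we will simulate substitutions on the dated tree. We will compare simulated and observed values for the mean, variance and maximum of branch lengths and the internal branches' share of total length, correcting for false discovery rate.

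4. We will calculate residuals on posterior trees, since point estimates make them underdispersed. For a branch with l substitutions, we will draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. We will test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees. For any point estimate from LSD or treedater, we will first approximate a posterior by multiplying durations by the rate and running BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.

5. If a regression-rooted comparison fails at p < 0.05, we will suspect its root first and compare it with the joint placement. If the joint fit fails, we will examine extreme branches and consider rate variation, remaining recombination, population structure and weak temporal signal.

We will report dates with credible intervals and will not present passed checks as proof of accuracy.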